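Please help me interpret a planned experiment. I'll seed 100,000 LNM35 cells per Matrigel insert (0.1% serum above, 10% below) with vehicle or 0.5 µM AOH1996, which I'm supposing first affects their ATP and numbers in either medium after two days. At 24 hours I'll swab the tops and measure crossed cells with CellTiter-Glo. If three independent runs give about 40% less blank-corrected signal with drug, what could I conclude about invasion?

CellTiter-Glo measures ATP, so after you swab the tops, its signal reflects the number of living cells that crossed the Matrigel and membrane, multiplied by their ATP content. A drug could therefore lower the signal by killing cells, slowing their division or depleting ATP. For that to explain a 40% drop, it would have to act within your 24-hour assay. On your supposition, ATP and cell numbers are unaffected until two days in both media, which covers the cells on either side of the membrane. The signal is thus a fair measure of how many cells crossed.

You could conclude that 0.5 µM AOH1996 reduces LNM35 invasion through Matrigel toward serum by about 40% over 24 hours, before it affects growth or viability. Crossing requires attachment, movement toward serum and penetration of the matrix, so the result describes their combined outcome without identifying which step the drug affects. Express each run relative to its own vehicle control, and report the mean and spread of the three runs.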